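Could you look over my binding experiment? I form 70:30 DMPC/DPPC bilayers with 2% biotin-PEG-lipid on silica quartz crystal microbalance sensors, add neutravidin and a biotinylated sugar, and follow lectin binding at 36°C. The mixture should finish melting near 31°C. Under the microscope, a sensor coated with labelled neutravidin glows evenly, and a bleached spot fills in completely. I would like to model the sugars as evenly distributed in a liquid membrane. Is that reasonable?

Fitting that model now could treat a patchy surface as uniform. A few degrees above melting, neutravidin binding can apparently create gel domains too small to see optically, and anchors detour around them, so bleached spots still refill.

Image a bilayer on matching silica by atomic force microscopy at 36°C, add your usual neutravidin loading, wait an hour, and reimage. Also compare diffusion with identically coated pure DMPC. New patches and reproducibly slower diffusion argue against your model. Gel identity is inferred from limited evidence, so check whether warming reversibly removes any patches.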